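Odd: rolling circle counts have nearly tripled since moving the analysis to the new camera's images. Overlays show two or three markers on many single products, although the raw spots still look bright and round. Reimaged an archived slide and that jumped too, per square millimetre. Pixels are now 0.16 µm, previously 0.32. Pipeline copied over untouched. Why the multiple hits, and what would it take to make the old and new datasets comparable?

Your pipeline is almost certainly splitting single spots because its settings are in pixels. Each product is now twice as wide and covers four times as many pixels, so small fluctuations become separate maxima.

1. Double all pixel lengths, including smoothing sigma, spot diameter, minimum peak separation and background radius, and quadruple area limits.
2. Reset the intensity threshold using negative controls, since gain, noise and signal per pixel have changed.
3. Reanalyse the new images, checking for one marker per product and matching density on the archived slide, allowing for fading.

Alternatively, bin the new images 2 × 2 and use the old pipeline with a rechecked threshold, which is often simplest for continuing a study. Avoid dividing counts by three, because splitting varies with spot size and brightness.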